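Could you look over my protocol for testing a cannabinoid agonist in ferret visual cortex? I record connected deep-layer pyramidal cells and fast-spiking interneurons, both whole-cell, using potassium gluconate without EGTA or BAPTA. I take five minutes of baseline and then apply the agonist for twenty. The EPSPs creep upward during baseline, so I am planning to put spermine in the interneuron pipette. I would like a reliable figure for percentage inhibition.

Adding spermine is the customary fix, but it assumes postsynaptic polyamine washout. Dialysing the pyramidal cell can itself increase release, even without chelator. In rat layer 5A, responses can nearly double within 30 minutes, which could conceal substantial inhibition. Layer 2/3 inputs stay stable, so neither explanation transfers automatically to ferret.

Start with 50-minute drug-free recordings, noting both break-ins and delivering spike pairs every ten seconds. Scale five-sweep means to the last ten minutes. Look for declining failures and paired-pulse ratio as amplitude rises.

Most importantly, find which cell is responsible. After at least 45 minutes, keep the interneuron and patch another connected pyramidal cell. In separate pairs, change only the interneuron. If only fresh pyramidal cells restart the creep, spermine is unlikely to help. Repeat both directions, since existing evidence is limited and the responsible factor unknown.

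Time your experiment from that cell's break-in. Wait for your measured plateau, collect 50–100 flat sweeps, then add agonist. Exclude access resistance changes above 15%, match vehicle timing, and report early values separately.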